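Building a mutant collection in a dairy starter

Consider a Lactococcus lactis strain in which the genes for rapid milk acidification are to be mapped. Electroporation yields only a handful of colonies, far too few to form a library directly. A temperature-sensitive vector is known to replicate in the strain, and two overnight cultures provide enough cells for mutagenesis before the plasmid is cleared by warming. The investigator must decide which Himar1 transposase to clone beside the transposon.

Choose the most active enzyme that the host can carry for the whole production period. For brief expansion on a temperature-sensitive plasmid, try hyperactive C9 (Q131R plus E137K) first. Weakening the enzyme or adding a riboswitch from the outset could sacrifice insertions needlessly.

Activity alone is an incomplete guide, however. Inducible promoters leak, and early transposition can destroy the donor or kill its host, with losses multiplying over generations. Why hosts differ in tolerance is unknown. Grow transformants under selection beside an empty-vector control for at least the two overnight cultures required.

If they hold up, expand, induce and clear the plasmid. Sequence induced and uninduced samples, count distinct chromosomal junctions, and combine independent inductions until that count plateaus at adequate depth. Success over this interval does not establish long-term stability.

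If C9 transformants fail to appear or dwindle, change to E137K alone under both promoter and riboswitch control, and repeat the passage test. A surviving strain can be induced in larger numbers to offset its lower activity.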